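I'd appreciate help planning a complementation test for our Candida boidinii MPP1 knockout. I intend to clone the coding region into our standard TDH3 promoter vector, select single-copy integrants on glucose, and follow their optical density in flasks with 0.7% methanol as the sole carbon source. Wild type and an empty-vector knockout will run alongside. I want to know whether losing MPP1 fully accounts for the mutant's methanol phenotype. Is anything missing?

Reaching for the standard vector is routine, but here it will make a good gene appear not to complement. One TDH3-driven copy gives C. boidinii too little Mpp1 to grow on methanol, although the transformants can look fine on glucose. Even three copies allow only slow growth, with lingering formaldehyde possibly adding to the trouble. You could waste months hunting for a second mutation.

Here is what I would do.

1. Clone MPP1 together with its native promoter and integrate it into the knockout.
2. Identify two or three clones with exactly one copy. A second native-promoter copy depresses target transcripts and slows growth a little.
3. Grow them for several days on 0.7% methanol alone, with both of your planned controls.
4. Take growth matching wild type as full complementation.

If a later experiment requires TDH3, use multiple copies, compare them with this native-promoter strain, and expect partial rescue from three. For the present question, use the single native-promoter copy.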